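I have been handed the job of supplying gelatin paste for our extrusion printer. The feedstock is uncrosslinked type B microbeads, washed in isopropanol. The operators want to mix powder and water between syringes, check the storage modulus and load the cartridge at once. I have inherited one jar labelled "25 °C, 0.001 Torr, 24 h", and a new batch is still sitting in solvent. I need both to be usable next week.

What has to happen in those syringes? The beads must take up water before shear can stick them together, and a hundred cycles last under two minutes. I therefore need fast wetting as well as dryness.

Copying the jar's label is tempting because it involves no heat. But vacuum that deep can itself delay hydration, leaving the paste underdeveloped when mixing stops.

I will spread the new batch thinly in the ventilated chamber at ambient pressure, 25 °C and about 25% relative humidity for 24 hours. When its mass holds steady, it goes directly into a sealed jar. I want to see a 20 µL drop sink in within roughly a second.

The old jar gets a new instruction: "Rest in water for 60 minutes before mixing." Its beads are probably just slow, so I see no reason to discard them.

I cannot assume type B behaves like porcine type A, where this effect is known. I will measure rested and unrested portions in triplicate, holding bead size, air and cycles fixed, to see whether the wait helps.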